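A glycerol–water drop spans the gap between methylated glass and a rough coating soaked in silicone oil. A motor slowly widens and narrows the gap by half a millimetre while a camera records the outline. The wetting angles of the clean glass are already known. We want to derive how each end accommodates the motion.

Measure angle and radius at each end throughout the cycle, and use these instead of the clean-glass angles. At fixed volume, changing height must change radii or angles. The infused end slides easily, so it supplies nearly all the radius change. Oil crossing the bridge may only partly wet the glass, forming a pinning ridge. With that radius almost fixed, the angle there must change. Expect about double the dry range, without advancing or receding plateaus. The ridge is inferred, so check that oil contact widens a sessile drop's angle range on your glass.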